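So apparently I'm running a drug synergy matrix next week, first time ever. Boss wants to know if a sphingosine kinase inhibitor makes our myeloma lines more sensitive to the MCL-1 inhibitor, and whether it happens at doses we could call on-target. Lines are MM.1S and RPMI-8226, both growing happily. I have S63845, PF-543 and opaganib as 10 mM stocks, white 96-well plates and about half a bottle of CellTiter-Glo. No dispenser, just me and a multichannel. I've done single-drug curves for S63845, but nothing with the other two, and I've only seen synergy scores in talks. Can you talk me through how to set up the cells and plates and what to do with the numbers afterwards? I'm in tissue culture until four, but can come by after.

I'd run one matrix per line and inhibitor, plus a PF-543 matrix per line in delipidated FBS, so six plates, repeated on three days. PF-543 is your on-target test for SphK1, but ordinary FBS supplies the enzyme's product, S1P, which may hide a low-dose effect. Opaganib is a weak SphK2 inhibitor that also hits SphK1 and dihydroceramide desaturase at working doses, so it can't settle that question.

1. This week, run both inhibitors alone, matching the duration of your S63845 curves (48 hours is typical). Check growth and repeat S63845 in delipidated FBS, which may sensitise cells. Check your CellTiter-Glo too: eighteen plates need about 108 mL at 100 µL per well. Using 25 µL stretches it, provided a cell titration stays linear.
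2. Fill the outer wells with PBS. Wash cells into their assay medium, keeping the serum percentage equal. Seed about 10,000 cells in 50 µL, remixing the reservoir often.
3. Down six rows, use zero and five threefold S63845 doses centred on each line's IC50 in that medium. Across eight columns, use zero, 10, 30, 100, 300, 1,000, 3,000 and 10,000 nM PF-543, or zero and twofold opaganib steps down from 50 µM. Keep the two spare columns for vehicle and cell-free blanks.
4. Prepare each drug at 4× in matching medium in a separate plate and transfer 25 µL of each by multichannel. Match DMSO throughout, remembering that 50 µM opaganib alone brings 0.5%.
5. To read, equilibrate to room temperature for 30 minutes, add reagent, shake for two minutes and wait ten.
6. Subtract blanks, normalise to each plate's vehicle and upload to SynergyFinder. Use Bliss, which expects two drugs each leaving 70% viability to leave 49% together. Scores above 10 conventionally suggest synergy, but look for neighbouring wells that agree across runs.
7. For your boss, plot S63845 curves at each inhibitor dose, normalised to that inhibitor alone, and compare IC50s.

A shift by 100 to 300 nM PF-543 is plausibly on-target. Micromolar doses also inhibit SphK2, but needing them in ordinary FBS doesn't rule out SphK1. Favour SphK2 or off-target effects if that requirement persists in delipidated serum with SphK1 inhibition confirmed. Confirm hits with annexin V, S1P measurement and knockdown. If a shift appears only in delipidated serum, report it as conditional on the medium and see whether albumin-bound S1P reverses it, since other lipids are removed too.

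Bring your S63845 curves after four and we can pick the doses.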